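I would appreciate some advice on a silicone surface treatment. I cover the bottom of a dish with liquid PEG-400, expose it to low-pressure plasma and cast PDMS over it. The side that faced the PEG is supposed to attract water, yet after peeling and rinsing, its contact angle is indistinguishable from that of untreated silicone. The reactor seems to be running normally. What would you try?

Thin the liquid to 20–30 μm first. Simply covering the bottom easily exceeds 50 μm, where the plasma's skin fails to close or survive casting, probably because its wrinkles hang clear of the floor.

Activate an empty dish with Ar/O2 plasma, weigh it and flood it with PEG. Drain it upside down at about 35° under vacuum, starting with one hour. Reweigh it, and adjust the time until 2.2–3.4 mg remains per square centimetre of floor. Then use your usual plasma, and cast once you have a continuous matte skin.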